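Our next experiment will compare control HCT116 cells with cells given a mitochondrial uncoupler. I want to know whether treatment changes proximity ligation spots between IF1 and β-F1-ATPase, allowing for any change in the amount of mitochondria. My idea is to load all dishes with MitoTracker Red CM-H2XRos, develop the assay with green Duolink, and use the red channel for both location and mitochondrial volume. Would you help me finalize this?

Leave MitoTracker out of the cells you will count. With these reagents, the experience at the bench is that loading goes with fewer spots. How many fewer is unknown, so you cannot simply correct for it. Parallel coverslips are a sensible safeguard, though not a demonstrated improvement in counting.

1. Seed counting and localization coverslips for each treatment, plus dye-free controls with one primary antibody omitted.

2. Load only the localization cells, live, at 500 nM for 30 minutes. Fix everything in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and run the assay as one batch.

3. Make maximum projections of whole-cell stacks from the counting set. Choose one threshold from the controls and divide spots by nuclei.

4. Inspect location in single planes of the stained set.

5. Measure content by immunostaining, for example for TOMM20 on sister coverslips. An uncoupler lowers the membrane potential on which dye uptake depends, so red volume could mislead you.

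Report the dye-free spots per cell, and if content differs, also divide their mean by mean immunostained area per cell.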